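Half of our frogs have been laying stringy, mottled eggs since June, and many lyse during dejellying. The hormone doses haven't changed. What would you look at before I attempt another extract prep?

Check water temperature first, since a June onset suggests summer warming. Log it in the tanks and laying buckets for several days, aiming for 16 to 18 °C for Xenopus laevis. Also test ammonia, nitrite, pH, conductivity and chloramine, and check the light timer.

Then see whether the poor layers share a tank, supplier or recent ovulation. Rest them for at least three to four months with good feeding, and have any thin or red-skinned frogs examined.

For the next prep, induce extra well-rested females, collect their eggs separately and reject stringy or mottled clutches entirely, because a few lysing eggs can spoil an extract. Use fresh 2% cysteine at about pH 7.8 and stop as soon as the eggs pack. Recovery can take months, so borrow or buy females if you're pressed.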